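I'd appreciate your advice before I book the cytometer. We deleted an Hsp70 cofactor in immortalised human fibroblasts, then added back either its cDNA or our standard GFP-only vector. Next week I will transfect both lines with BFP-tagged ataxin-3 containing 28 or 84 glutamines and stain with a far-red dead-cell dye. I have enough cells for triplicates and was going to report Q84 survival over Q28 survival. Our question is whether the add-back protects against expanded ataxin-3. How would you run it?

Add wells that get reagent but no DNA, and judge Q28 against them just as you judge Q84. Without the cofactor, cells may struggle with normal ataxin-3, or even with BFP now that they carry a GFP vector. If Q28 and Q84 both kill the knockout and the add-back relieves both, your ratio could be identical across lines despite a substantial rescue.

1. Expand the layout. Each line needs reagent alone, BFP alone, Q28 and Q84. Bring in the parental and untransduced knockout fibroblasts if you can, as they will expose any vector effect. Earlier tests of BFP in untransduced cells do not validate it in your present lines.

2. Collect a 48-hour time point. Record the dye-negative fraction, V, among BFP-positive cells. Reagent wells have no BFP, so they get only your other gates. Reanalyse with one common set of gates to make sure this difference is not driving the outcome.

3. Work out V(BFP) / V(reagent), V(Q28) / V(reagent) and V(Q84) / V(reagent) separately for every line. These are the decisive numbers. Also compare the unnormalised reagent wells, because one line may suffer more from the reagent.

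4. Let the BFP values settle the presentation. If all are about one, BFP is a reasonable reference and a closer match to your transfected cells. If any is clearly lower, lead with Q84 over reagent and put BFP and Q28 next to it.

5. Break the result down as V(Q84) / V(reagent) = [V(Q84) / V(BFP)] × [V(BFP) / V(reagent)]. The add-back could improve either term, so an unchanged first term does not mean it failed.

Should the add-back abolish BFP or Q28 toxicity, describe that as suggesting protection against the general stress of expression. Reserve "expansion-specific" for a real difference between Q84 and Q28.

Your controls may prove harmless. Support for this problem is limited to a single gene, and it is unclear whether GFP or something else about transduction is responsible. The extra wells will establish its size for your cofactor.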